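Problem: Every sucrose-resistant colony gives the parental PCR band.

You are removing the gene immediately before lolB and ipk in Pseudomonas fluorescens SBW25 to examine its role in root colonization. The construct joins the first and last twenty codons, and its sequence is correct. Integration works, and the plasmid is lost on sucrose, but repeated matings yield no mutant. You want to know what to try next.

Rebuild the allele with aacC1 replacing the target and facing lolB. Include its promoter, omit any terminator, and spare lolB's ribosome-binding site and start codon. Counterselect with gentamicin present, verify that vector and target are gone, and never excise the cassette.

Even an in-frame deletion can remove promoters or destabilize RNA needed by essential downstream genes, leaving only wild-type survivors. The cassette's promoter may compensate. This remedy rests on one qualitative P. aeruginosa precedent with an untested mechanism, so measure lolB and ipk transcripts in your mutant.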